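# Clearing plant sections for MERFISH when they stay visible

## Wheat gives good data without turning transparent

Fixed, frozen 10 µm sections of young wheat inflorescences remain visible after days of clearing, both by eye and under a light microscope. Such sections still yield good MERFISH (multiplexed RNA imaging) data on the MERSCOPE instrument, with few false detections and broadly the expected expression patterns. The usual rule of clearing until transparent, borrowed from animal tissue, would therefore reject usable plant slides. Visible tissue alone is no reason to discard these slides or postpone a run.

The likely reason is that cell walls remain, since neither protease nor detergent degrades cellulose. It is also possible that undigested cell contents keep the tissue visible and cost some signal. Either way, transparency is not required for usable data.

## Clear by time and inspect by fluorescence

The following routine, based on the manufacturer's protocol for non-resistant fixed frozen tissue, is workable, though its timings are not established optima.

1. Before hybridization, inspect autofluorescence, which can be high, in the DAPI channel. Bleach in 70% ethanol in the manufacturer's photobleacher for 3–8 hours, then look again at the same settings.
2. After hybridization and gel embedding, digest for one day at 47 °C in clearing buffer with proteinase K.
3. Continue in enzyme-free clearing buffer at 37 °C for one to four days, as scheduling requires. These days may also help lower autofluorescence.
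4. On the run day, recheck autofluorescence and photobleach for another 3 hours if it remains high.
5. Stain with DAPI (nuclei) and PolyT (messenger RNA), and confirm that the nuclei are stained.

These inspections have no established cutoff and do not report RNA integrity, so they cannot guarantee good data. Transcript capture varies even between replicate sections, so mount spares and expect to choose among them after imaging.

## Beyond young wheat inflorescences

Whether this holds for other plant species, organs or thicknesses isn't established. For animal tissues that clear normally, keep the manufacturer's endpoint.

In a new plant tissue, image the still-visible sections in one pilot run and compare detections per gene barcode with detections per blank barcode, which targets no RNA. Expected genes far above the blanks show that detection works without transparency.

For young wheat inflorescences, clear on schedule, inspect background and staining, and image the sections even though you can still see them.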